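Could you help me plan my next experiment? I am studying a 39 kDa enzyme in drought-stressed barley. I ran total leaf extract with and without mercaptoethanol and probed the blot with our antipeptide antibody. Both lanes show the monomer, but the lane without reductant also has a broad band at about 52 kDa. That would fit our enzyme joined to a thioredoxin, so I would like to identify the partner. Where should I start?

Leaf extracts are dominated by the Rubisco large subunit (RbcL), at 50–55 kDa, and omitting reductant can increase nonspecific antibody signal there. Suspect RbcL first, because your clean reduced lane cannot establish specificity in the unreduced one. Stain the membrane for total protein and overlay the signal. If position and shape match RbcL, provisionally call it background. Evidence for this effect is limited, so test unreduced knockout extract, where persistence means the band is off-target. Lacking a knockout, try preimmune serum or Rubisco depletion. Seek partners only after showing that the band contains your enzyme.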